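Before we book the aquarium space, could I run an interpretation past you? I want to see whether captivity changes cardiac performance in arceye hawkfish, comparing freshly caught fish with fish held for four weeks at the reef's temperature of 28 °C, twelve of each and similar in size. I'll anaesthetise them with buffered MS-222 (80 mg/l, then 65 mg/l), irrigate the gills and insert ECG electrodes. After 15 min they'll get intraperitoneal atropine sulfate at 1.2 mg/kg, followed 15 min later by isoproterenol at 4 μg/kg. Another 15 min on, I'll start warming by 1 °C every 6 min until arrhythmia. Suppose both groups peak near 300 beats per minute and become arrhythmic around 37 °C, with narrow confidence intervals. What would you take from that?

I'd take it that four weeks of captivity at 28 °C has little or no effect on maximum heart rate or on the temperature at which the rhythm fails. For those measurements, your held fish would be reasonable stand-ins for freshly caught ones.

My first thought is whether capture stress or the anaesthetic could hide a difference. Fresh fish may well arrive with different autonomic tone, but atropine removes the vagal brake and isoproterenol drives the beta receptors, so you're pushing both groups towards their ceiling. MS-222 can depress the heart somewhat, but both get the same buffered dose with irrigated gills. Going from 28 to 37 °C takes about 54 minutes, so their time under anaesthesia and since injection also matches. To conceal a real captivity effect, the procedure would have to offset it in both peak rate and arrhythmia temperature, and I see no reason to expect that.

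Holding them at reef temperature removes the main reason for thermal limits to shift, and matching size removes another source of variation. With narrow intervals on the differences between groups, the agreement is informative, because you can say how large a change you've excluded.

I'd report it as preserved maximum heart rate and cardiac tolerance of acute warming, since those are the aspects of performance this ECG protocol measures. Go ahead and book the space.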